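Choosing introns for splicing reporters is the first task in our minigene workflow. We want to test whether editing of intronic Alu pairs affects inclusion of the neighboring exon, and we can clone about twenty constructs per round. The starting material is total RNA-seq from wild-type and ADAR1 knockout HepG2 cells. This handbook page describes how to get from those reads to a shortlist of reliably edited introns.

1. Sequence an ADAR1/ADAR2 double knockout before shortlisting. ADAR2 can keep close to half of clustered Alu editing going, across most edited transcripts and mainly in introns. Requiring loss in the ADAR1 knockout would therefore discard many of the introns we want.
2. Find clusters in pooled wild-type reads, merging same-type mismatches within 100 nucleotides and requiring five sites. Treat C-to-T and G-to-A identically to gauge noise. Assess isolated sites separately, since this filter drops them.
3. Calculate E = G/(A+G) over the same reference adenosines in each genotype. Set aside poorly covered regions, because missing reads can mimic lost editing.
4. Shortlist clusters with 1 − E(double)/E(wild type) ≥ 0.85, whatever remains in the single knockout, which reports only ADAR1 dependence. Essentially unchanged clusters are false, and intermediate ones stay ambiguous.
5. Call clusters afresh in each knockout, because other groups report mixed results and our cells may have little ADAR2. Any surplus of editing-type clusters over controls should disappear in the double knockout. The surplus in the single knockout shows how much real editing remains.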